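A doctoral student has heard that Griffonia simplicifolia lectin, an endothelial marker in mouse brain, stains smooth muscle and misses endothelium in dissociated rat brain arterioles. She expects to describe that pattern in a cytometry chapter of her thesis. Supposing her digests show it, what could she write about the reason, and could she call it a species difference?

The usual move is to contrast the rat result with mouse practice and blame species, but that comparison changes the preparation as well as the animal.

For a cell to stain, it must make the binding sugar, retain it through digestion and bind the lectin in the staining buffer. A dark endothelial cell could fail at any of these stages. Rat endothelium might lack the sites, Liberase TM and trypsin might strip them, or EDTA might weaken binding. All three would give the same negative signal, so that signal cannot choose among them. Staining rat and mouse vessels side by side under identical conditions would settle whether species matters.

Since laboratories differ in what they find, she should first establish her own pattern by co-staining with anti-CD31 and excluding CD11b-positive cells. Lectin-only cells remain probable smooth muscle until actin staining or Acta2 and Myh11 expression confirms them.

She should then state the pattern with her exact conditions, describe the cause as unknown, offer species and preparation as possibilities, and base her endothelial counts on CD31.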